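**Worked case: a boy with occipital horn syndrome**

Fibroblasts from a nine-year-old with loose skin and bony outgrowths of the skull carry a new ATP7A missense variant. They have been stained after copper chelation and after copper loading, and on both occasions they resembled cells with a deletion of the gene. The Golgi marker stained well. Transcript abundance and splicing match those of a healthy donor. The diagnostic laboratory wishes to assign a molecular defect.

The telling detail is the normal RNA. Scarce or mis-spliced transcript is a common reason for a missense line to lack ATP7A, and here it has been excluded. The leading explanation becomes protein that is made but not held in the trans-Golgi network. At its natural abundance, ATP7A is hard to see unless collected in one compartment, so the resemblance to deleted cells cannot establish degradation.

The next step is a Western blot, with patient, healthy and deleted lysates loaded equally on one gel. If the patient's band matches the donor's, report "protein present, not concentrated in the trans-Golgi network". If it is diminished, investigate instability by blotting cultures kept at 30 °C and 37 °C side by side. Recovery in the cooler culture favours a folding defect.

The boy's relatively mild disease fits dispersal, since dispersed variants often keep some activity. That association rests on few patients, however. It cannot replace the blot or predict his course or response to copper. A specific location should be reported only after fractionation or surface labelling.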